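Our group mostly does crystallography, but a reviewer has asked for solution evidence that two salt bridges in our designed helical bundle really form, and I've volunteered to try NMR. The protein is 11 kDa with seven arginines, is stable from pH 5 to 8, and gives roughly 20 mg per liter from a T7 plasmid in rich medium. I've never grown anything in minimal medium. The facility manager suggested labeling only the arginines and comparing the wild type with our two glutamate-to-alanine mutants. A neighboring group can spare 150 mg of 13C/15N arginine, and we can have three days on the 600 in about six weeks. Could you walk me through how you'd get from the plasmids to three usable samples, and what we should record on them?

I'd label all three uniformly with 15N, adding 13C to the wild type for assignment. Arginine Nε signals sit apart near 85 ppm anyway, and the backbone peaks will show whether the mutants still fold.

Transform BL21(DE3) this week and rehearse with 50 mL of unlabeled M9. Use M9 salts with 1 g/L ammonium chloride, 3 g/L glucose, 2 mM magnesium sulfate, 0.1 mM calcium chloride, trace metals, thiamine and antibiotic. Then grow 1 L of each with isotopes from an overnight M9 starter, induce at OD 0.7 with 0.5 mM IPTG, and express at your usual temperature. Expect perhaps 5 to 10 mg each, and check labeling by intact mass.

Aim for 0.5 to 1 mM in 500 µL, which takes 3 to 6 mg. Dialyze all three together against 20 mM MES, pH 5.5 to 6, with 50 mM NaCl, then add 5% D2O. The low pH slows Hε exchange while keeping glutamates charged.

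Spend day one on backbone and arginine-centered HSQCs of each, at 25 and 10 °C. Give the rest to wild-type HNCACB, CBCA(CO)NH and an experiment linking Nε to the side-chain carbons, plus Nε relaxation on all three. Look for a downfield Hε and restricted motion that are lost only when that arginine's partner is removed. Shifts alone are suggestive, and an unchanged Hε doesn't exclude a bridge through the terminal NH2 groups. Ask for a half-hour test beforehand, leaving time to make arginine-to-lysine mutants if assignment looks difficult.

The donated arginine is useful if Hε exchange defeats you and the probe can detect carbon, since Cζ-Nε spectra tolerate exchange better. It covers three 250 mL M9 cultures at 200 mg/L, added 30 minutes before induction, so use 300 µL Shigemi tubes. Avoid stretching it over three full liters, because incorporation can fall steeply below about 80 mg/L of free arginine. That threshold may not hold in every setup, so check a small culture by intact mass before lowering the dose.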